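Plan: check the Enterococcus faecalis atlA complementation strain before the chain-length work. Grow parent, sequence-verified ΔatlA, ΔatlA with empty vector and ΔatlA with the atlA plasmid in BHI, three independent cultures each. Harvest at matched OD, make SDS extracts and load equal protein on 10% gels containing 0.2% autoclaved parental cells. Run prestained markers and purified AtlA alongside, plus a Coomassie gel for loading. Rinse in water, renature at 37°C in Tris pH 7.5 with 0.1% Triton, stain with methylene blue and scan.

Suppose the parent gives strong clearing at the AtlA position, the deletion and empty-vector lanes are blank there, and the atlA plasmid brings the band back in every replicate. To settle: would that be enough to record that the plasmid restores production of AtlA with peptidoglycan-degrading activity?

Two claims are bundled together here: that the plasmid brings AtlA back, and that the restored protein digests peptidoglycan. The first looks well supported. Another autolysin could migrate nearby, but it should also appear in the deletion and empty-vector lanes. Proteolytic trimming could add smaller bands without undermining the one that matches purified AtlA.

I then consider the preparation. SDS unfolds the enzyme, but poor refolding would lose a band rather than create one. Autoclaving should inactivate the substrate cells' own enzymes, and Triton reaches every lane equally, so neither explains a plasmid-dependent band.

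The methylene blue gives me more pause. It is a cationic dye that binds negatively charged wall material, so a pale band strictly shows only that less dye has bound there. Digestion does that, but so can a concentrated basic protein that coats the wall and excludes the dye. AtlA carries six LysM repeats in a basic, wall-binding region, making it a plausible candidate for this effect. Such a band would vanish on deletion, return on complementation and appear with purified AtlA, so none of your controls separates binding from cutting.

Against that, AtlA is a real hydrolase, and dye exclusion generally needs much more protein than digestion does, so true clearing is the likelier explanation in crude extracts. For binding alone to mislead you, the plasmid would have to carry an accidentally inactivated gene and also make a great deal of its product. That combination is remote, and gross overproduction should show on your Coomassie gel.

When does this kind of zymogram go wrong, then? The main risk is in reading a blank lane as proof that no hydrolase is present. A band requires loss of wall material, and well cross-linked parental walls may hold together despite limited cutting by a weak enzyme. That would matter if you were claiming that the deletion strain has no other hydrolases. Your claim concerns only AtlA, and strong clearing in the parent lane shows that this substrate detects it readily.

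Would more work change the record? A gel kept from renaturing would cost another run to confirm that an established autolysin digests walls. A less cross-linked substrate would mean obtaining or building another mutant, and any minor bands it revealed would not alter the fact that this one disappears with atlA and returns with it, but not with empty vector.

I would go ahead as planned. With that pattern in all three replicates, record that the plasmid restores production of AtlA with peptidoglycan-degrading activity, and move on to the chain-length work.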